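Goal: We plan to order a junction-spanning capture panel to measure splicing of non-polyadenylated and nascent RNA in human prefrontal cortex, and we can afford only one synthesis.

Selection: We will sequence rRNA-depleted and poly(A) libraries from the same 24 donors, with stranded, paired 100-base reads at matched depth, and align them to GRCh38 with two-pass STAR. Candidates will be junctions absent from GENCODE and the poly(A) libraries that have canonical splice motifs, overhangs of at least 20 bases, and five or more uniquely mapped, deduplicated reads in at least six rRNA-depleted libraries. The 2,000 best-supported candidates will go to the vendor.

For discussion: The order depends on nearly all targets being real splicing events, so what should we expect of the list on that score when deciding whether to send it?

Our rRNA-depleted libraries will contain far more intronic sequence than the poly(A) libraries, especially in cortex, where long genes yield abundant unfinished transcripts. That is where we hope to find new splicing, but it also brings in many reads from Alu and L1 repeats. STAR calls a junction whenever a split alignment scores best, whether or not anything was spliced.

Suppose an unspliced read comes from a repeat that differs slightly from GRCh38, through a donor variant or a copy missing from the reference. Its first part may match one repeat and its remainder a similar copy farther along. STAR can then join the two across an intron that never existed. Reverse transcriptase jumping between similar sequences could produce much the same result.

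Our filters should remove most random errors and PCR duplicates, but they do little against this. Repeats are long enough to provide 20-base overhangs, and common enough to offer canonical motifs by chance. Unique mapping only means that one alignment outscored the alternatives. Shared variants would reproduce the error across six donors, and the second pass can recruit more reads to a false junction found in the first.

Absence from the poly(A) libraries is no reassurance either, since those libraries contain little of the intronic RNA that causes the problem. Matching donors and depth cannot correct that. Excluding GENCODE junctions and anything seen in poly(A) RNA removes most real splicing, so even a low overall error rate could dominate what remains. Ranking by support may then favour repeats in highly expressed genes.

Some candidates should be real, including recursive and cryptic splicing events, but we should expect a substantial false fraction, possibly a majority. We cannot put a number on it yet, though we can be quite confident that these criteria do not justify assuming nearly all are real.

We should therefore hold the order. Before ranking, we should compare the sequences around each donor and acceptor site and drop pairs similar enough to explain the split. We should also drop junctions whose supporting reads align about as well without a gap to GRCh38 or other human assemblies. Then we can send the survivors, even if there are fewer than 2,000.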